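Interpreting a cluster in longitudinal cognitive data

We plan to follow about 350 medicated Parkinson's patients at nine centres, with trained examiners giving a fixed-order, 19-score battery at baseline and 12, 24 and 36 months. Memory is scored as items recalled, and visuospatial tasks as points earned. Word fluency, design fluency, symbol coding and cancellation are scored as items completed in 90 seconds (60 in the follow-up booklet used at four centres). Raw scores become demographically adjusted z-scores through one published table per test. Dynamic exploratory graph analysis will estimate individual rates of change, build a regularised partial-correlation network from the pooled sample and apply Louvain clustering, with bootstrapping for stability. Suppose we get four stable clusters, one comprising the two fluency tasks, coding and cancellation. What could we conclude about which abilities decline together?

The four tests in that cluster are exactly those shortened from 90 to 60 seconds at follow-up in four centres. Because each test has a single conversion table, patients there will appear to decline on all four even if their ability is unchanged. Coding and cancellation counts would fall by roughly a third, and fluency by somewhat less because responses come fastest early on. That could amount to a standard deviation or more, probably exceeding typical true decline over three years.

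A modest centre difference spread across the battery might matter little, but this one is large and selective. Pooling the centres will make those four slopes correlate strongly. Partial correlations will not remove the shared cause, since booklet version is not in the network, and bootstrapping will reproduce it, making the cluster look stable.

You therefore could not conclude that these abilities decline together. They might, since all draw on speed and executive control, but the timing change alone could produce the cluster. The other three clusters are less directly affected, though they should be re-estimated too.

Use the same time limit at every visit and centre. If data have already been collected, rerun the analysis in the five centres with consistent timing, and compare it with an analysis of slopes centred within each centre. Simply multiplying by 1.5 would overcorrect fluency. A cluster that survives those checks would support shared decline.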